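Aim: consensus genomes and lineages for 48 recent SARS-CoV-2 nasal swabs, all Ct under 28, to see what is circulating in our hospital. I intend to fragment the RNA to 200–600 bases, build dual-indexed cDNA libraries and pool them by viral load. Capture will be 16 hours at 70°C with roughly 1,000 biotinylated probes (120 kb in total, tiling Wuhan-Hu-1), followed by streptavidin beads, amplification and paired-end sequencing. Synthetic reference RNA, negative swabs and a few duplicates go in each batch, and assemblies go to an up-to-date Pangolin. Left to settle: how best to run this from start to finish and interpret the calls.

Let's ask what produces a base call. The probes select molecules, but we read the sequence from the patient's fragment, so mismatches can only cost us coverage. Could they hide a new lineage? We have roughly 120-base probes at fourfold tiling, and current genomes differ from Wuhan-Hu-1 by well under 1%, typically a mismatch or so per probe. Serious loss needs something like 10% divergence or more across all the probes covering a fragment. Even at 70°C, clustered spike changes and short deletions should cause dips at most, because 200–600-base fragments can also be caught by their flanks.

What else could give us viral reads? Synthetic reference or a strong neighbour could leak into a weak library. With no virus present, we would expect sparse reads, often duplicates, and the negative swabs measure that background. At Ct under 28, genuine template should dominate, and contamination would show as ancestral or mixed alleles at defining sites.

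So we can run this as planned. We use unique dual indexes, pool similar viral loads, keep the synthetic control dilute, and limit amplification. We then trim, remove human reads, align, deduplicate and call consensus with indels, masking positions below roughly 10–20 unique reads as N and never filling from the reference. We accept genomes with at least 90% called, provided negatives are clean and duplicates agree, then record the Pangolin version and inspect mixed or ambiguous calls. Most swabs should give near-complete genomes and reliable lineages. These describe what is circulating among those sampled, though a shared lineage alone does not establish hospital transmission.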